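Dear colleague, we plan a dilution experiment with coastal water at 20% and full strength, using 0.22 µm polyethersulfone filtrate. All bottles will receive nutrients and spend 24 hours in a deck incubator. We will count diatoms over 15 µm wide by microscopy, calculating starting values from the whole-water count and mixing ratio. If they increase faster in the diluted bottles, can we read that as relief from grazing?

Your starting values assume that a separation removed all of the counted organisms. If some kinds escape such a step, they return with the diluent and are later mistaken for growth.

That happens with coastal prokaryotes. Around a tenth pass the filter, 9-15% for your membrane, and these are a small-celled, taxonomically distinct selection. A nominal 20% bottle really starts near 30%, inflating both growth and grazing estimates.

It requires cells small enough to get through, though, and yours are more than sixty times wider than the pores. The filtrate will add none of them. Use 20% of the whole-water count as the diluted start, calculate each rate as ln(final/initial) per day, and interpret the faster increase as reduced grazing in the usual way.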